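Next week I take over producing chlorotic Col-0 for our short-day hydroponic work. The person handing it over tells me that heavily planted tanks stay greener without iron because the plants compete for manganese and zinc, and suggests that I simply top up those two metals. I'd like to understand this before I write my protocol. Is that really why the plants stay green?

It's a possible explanation, but it isn't settled. I can see where it comes from. Accumulated manganese and zinc do cause some of the chlorosis: taking both down to between a half and a tenth of normal relieves it progressively, though lowering just one makes no visible difference. Crowded plants also have less of both in their leaves. What's missing is a demonstration that this drop is what keeps crowded plants green. They might equally owe their colour to shading, slower growth or root secretions collecting in the tank.

That decides my protocol. A top-up depends on my colleague's explanation being right, whereas reducing the number of plants strengthens yellowing whatever the mechanism.

I'll therefore stock each tank at one plant per 100–400 ml. After three weeks on complete Hoagland solution, I'll remove iron alone for ten days, with manganese, zinc and sulphate staying at their standard levels. Iron-fed tanks will be stocked and refreshed the same way, and when I need more plants I'll set up more tanks.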